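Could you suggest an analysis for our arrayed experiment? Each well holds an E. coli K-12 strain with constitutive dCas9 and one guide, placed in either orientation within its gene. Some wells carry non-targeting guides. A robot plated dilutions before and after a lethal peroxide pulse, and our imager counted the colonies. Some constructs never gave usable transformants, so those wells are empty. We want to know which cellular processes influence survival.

Most people would keep only guides pairing with the coding strand, since these repress strongly. For ribosomal genes, those are probably your empty wells. Template-strand guides repress mildly, leaving viable partial loss-of-function strains, so analyze them separately.

For each well, calculate log2(survivors/starting count), correcting for dilution, and subtract the non-targeting mean. Plot template-strand scores by functional class, and compare the ribosomal class with non-targeting wells using a Mann-Whitney test. Expect better survival, because reduced translation tends to protect cells. For peroxide this remains a prediction, so measure its size. Flat results are inconclusive.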